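Half-sized bands on a native gel look like grounds for discarding a cross-linked protein complex. After treatment with DSSO, however, the complex can still be intact in solution. Possibly the reagent loosens an interface and the run pulls it apart. Any procedure that strains a weak attachment can make it appear never to have been there.

We ask imaging users to bear this in mind with bookings like the following.

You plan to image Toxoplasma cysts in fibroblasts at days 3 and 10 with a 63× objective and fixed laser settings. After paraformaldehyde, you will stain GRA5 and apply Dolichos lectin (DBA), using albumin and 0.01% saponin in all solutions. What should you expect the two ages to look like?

Here the strain comes from prolonged detergent exposure. Like the halves of the complex, GRA5 and its membrane can part company during the procedure, so your images will underreport their association. Expect rims on nearly all young cysts but on fewer than half of the old ones, with puncta inside. It will look convincingly like migration.

That age difference is a known property of these cysts: maturation makes GRA5 extractable even by this little saponin, so matched buffers do not ensure a fair comparison. Limit the 0.01% saponin to 10 minutes, wash it out, and leave detergent out of everything afterwards. Please also bring continuously treated coverslips of both ages, because the pulse leaves walls at days 1 to 3 invisible with DBA.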